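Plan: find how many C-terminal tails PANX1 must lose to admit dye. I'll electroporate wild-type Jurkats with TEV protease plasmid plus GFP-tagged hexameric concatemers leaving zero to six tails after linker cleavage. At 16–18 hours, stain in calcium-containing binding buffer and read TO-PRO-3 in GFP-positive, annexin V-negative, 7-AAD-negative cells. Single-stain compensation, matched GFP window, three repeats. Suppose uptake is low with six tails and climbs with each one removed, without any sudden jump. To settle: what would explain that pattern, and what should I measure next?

The natural reading is that activation is graded. Each tail contributes some inhibition, and removing it lets more dye through, with no threshold number that switches the channel on.

Could the Jurkats' own PANX1 be responsible? Electroporation causes some apoptosis, and caspases can open native channels before a cell turns annexin V-positive, so a few such cells may pass the gate. To produce this pattern, though, their contribution would have to grow with every tail removed. All groups share the same pulse, TEV plasmid, timing and GFP window, and most dying cells are excluded. The six-tail sample also includes any uptake caused by electroporation, and it is low. That leaves a small common background, which cannot explain the climb.

The graded reading holds. Dye accumulation cannot tell whether channels open more often or pass more when open, so next I'll record single channels from the same series in inside-out patches after TEV cleavage. I'll measure unitary conductance and open probability against tail number, expecting one or both to rise stepwise.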